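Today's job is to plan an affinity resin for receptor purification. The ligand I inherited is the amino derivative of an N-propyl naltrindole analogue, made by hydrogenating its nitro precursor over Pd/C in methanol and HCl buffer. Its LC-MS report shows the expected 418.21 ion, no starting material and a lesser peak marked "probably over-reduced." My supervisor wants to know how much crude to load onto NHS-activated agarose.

Ordinarily I would accept that label, correct for purity and couple, but the label is a guess, and I cannot purify a ligand once it is on the beads. Hydrogenation in HCl can chlorinate a phenolic morphinan, probably on its phenol ring, even under these reducing conditions. The resulting amine would attach to the agarose too. Support for this is slim and may not extend to my analogue, so the raw data must decide.

Over-reduction would give 420.23. Replacing hydrogen with chlorine adds 33.96, giving 452.17 with a coeluting 454.17 signal about a third as strong. I will extract all three traces in positive mode, where a simple chloride adduct will not mislead me, and see which matches the lesser peak. I will check for hydroxylamine at 434.21 as well.

If the impurity is chlorinated, I will separate it first and base the loading on pure ligand. For fresh material, I will hydrogenate the free base using acetic acid, which removes the chlorine source.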